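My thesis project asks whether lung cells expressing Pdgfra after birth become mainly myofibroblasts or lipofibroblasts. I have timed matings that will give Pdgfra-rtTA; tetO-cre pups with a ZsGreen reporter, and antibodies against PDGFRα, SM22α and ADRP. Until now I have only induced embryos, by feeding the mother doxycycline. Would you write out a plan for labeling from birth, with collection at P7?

The essential change from your embryo work is that each pup needs its own injection. Maternal chow is effective during pregnancy, but newborns do not eat it, and milk probably carries too little drug. Expect feeding alone to miss cells and understate the lineage. An injection given to the mother would have to pass through milk as well.

1. Maintain the females on regular food throughout gestation. Earlier exposure would bring in embryonic lineages, including a small endothelial population.
2. Prepare doxycycline in sterile saline. A concentration of 10 mg/mL is convenient.
3. Weigh the pups on the day they are born. Multiply 100 mg/kg by the weight in grams and divide by the concentration in mg/mL to get microliters. A 1.6 g pup needs 16 µL of this solution.
4. Inject that dose once, intraperitoneally, with a needle no thicker than 30 gauge. Note any fluid that escapes.
5. Switch the mother to chow containing 625 mg/kg doxycycline at P0 and continue through P7. You will be marking cells that express the driver during those days, so avoid calling this a pulse at birth.
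6. Process undosed pups of the same genotype alongside your first litter. Green cells should be rare in them.
7. Determine efficiency by dividing green PDGFRα-positive cells by all PDGFRα-positive cells. If it is low, examine your injection technique first, then pilot additional doses.
8. Determine fate by scoring green cells for SM22α and ADRP. Expect the great majority to carry the myofibroblast marker SM22α and only a few to carry ADRP. This split can appear even when labeling is poor, so do not skip step 7.

Support for injection over chow alone is descriptive, and the dose has no reported optimization. You can check the benefit by measuring efficiency in an extra litter given only the maternal diet.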